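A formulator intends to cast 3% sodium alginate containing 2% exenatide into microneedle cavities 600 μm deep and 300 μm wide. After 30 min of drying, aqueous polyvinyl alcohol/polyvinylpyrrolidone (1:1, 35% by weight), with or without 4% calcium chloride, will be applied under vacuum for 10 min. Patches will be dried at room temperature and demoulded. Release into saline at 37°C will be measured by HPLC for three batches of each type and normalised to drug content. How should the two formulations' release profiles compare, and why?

Let's first ask whether calcium in the backing can reach the alginate in the tips. After 30 minutes, the tips will be concentrated or partly dry, and the aqueous backing will rewet them. Calcium needs roughly minutes to diffuse a few hundred micrometres, and even if the viscous polymer slows it considerably, we have the vacuum step and the subsequent drying time. Supply is ample too: 4% calcium chloride is about 0.3 to 0.4 M, against roughly 0.15 M carboxylate in the original alginate, with one calcium per two carboxylates. We should get calcium alginate tips.

Next, could that network be too open to hold exenatide? The peptide is only about 4.2 kDa and is net negative near neutral pH, so it would leave a dilute alginate gel this small within minutes. Here, however, we crosslink alginate that has already concentrated, and then dry it again. That gives a dense matrix with restricted swelling, which must rehydrate before the peptide can move. Drug near the surface, or drug that migrated into the backing, will still escape quickly, but most would have to be there to erase the difference.

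Could saline undo the crosslinks? Sodium does displace calcium, but plain saline has no phosphate or citrate to capture it. We expect gradual loosening, much slower than the dissolution of uncrosslinked tips.

So the calcium-free patches should dissolve and release nearly all their exenatide rapidly, roughly within minutes to an hour. The calcium patches should show a smaller initial burst followed by slower, more prolonged release, because ionic crosslinking leaves insoluble tips from which drug escapes by swelling, diffusion and gradual erosion. We should sample closely at first and continue to a plateau, since the recipe predicts the direction better than the duration.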